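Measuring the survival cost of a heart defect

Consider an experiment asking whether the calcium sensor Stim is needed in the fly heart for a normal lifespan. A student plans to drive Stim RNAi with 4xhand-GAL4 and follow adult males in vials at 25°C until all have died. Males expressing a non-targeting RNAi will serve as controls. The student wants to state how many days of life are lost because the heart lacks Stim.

Remove the wings from both knockdown and control males on the day of eclosion, and run the same assay with tinC-GAL4. A GAL4 driver acts wherever its enhancer is active, and Stim knockdown with 4xhand-GAL4 damages the wings as well as the heart. Carrying these blistered or torn wings causes much of the early death in males, so intact flies give an inflated estimate. The damage probably arises from failure of the wing hearts, small pumps that express hand but not tinman.

Set up 20–30 males per group, with no more than ten in each vial. Count deaths and provide fresh food every three days, and produce three independent survival curves. Always compare knockdowns with controls that share their driver and wing treatment.

Expect clipping to reduce the deficit by more than half, to roughly 12 days. This residual loss is real, but assigning it to the heart requires the second driver, which spares the wings. The student should report the clipped 4xhand-GAL4 deficit beside the clipped tinC-GAL4 deficit and rest the cardiac conclusion on both.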